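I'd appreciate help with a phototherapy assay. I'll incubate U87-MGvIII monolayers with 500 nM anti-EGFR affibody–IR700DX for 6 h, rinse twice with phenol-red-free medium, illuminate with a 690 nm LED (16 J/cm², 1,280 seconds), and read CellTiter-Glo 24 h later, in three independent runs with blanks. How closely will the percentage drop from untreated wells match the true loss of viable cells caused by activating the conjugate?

Let's imagine we got a large, reproducible drop with clean blanks, yet it misrepresented killing by the activated conjugate. Working backwards, treated and untreated wells differ in both light and conjugate, and blanks can't reveal either acting alone.

We'd look at the LED first. Delivering 16 J/cm² over 1,280 seconds means 12.5 mW/cm², which is gentle. Cells and phenol-red-free medium absorb very little at 690 nm, and heat killing would require sustained temperatures above roughly 42 °C. That would take something like a hot LED housing against the plate. With an ordinary arrangement, we'd expect light alone to change viability by a few percent at most.

Next we'd ask whether the conjugate harms cells in the dark. The affibody carries no toxin, IR700DX has little dark toxicity, and six hours of receptor binding is unlikely to cost many U87-MGvIII cells. To distort a large phototoxic response, it would have to remove tens of percent by itself, which is implausible at 500 nM.

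Finally, we'd ask whether ATP tracks viable cells. Immediately after illumination, injured cells might have low ATP and still recover. By 24 hours, lethally damaged cells have largely lost their ATP, and what leaked out has mostly degraded. Survivors may differ modestly in ATP content, while residual dye absorbs too weakly at luciferase's yellow-green emission to matter.

We should therefore expect the percentage drop to match the true loss closely, roughly within five to ten percentage points, provided the signal is in the linear range. That loss is relative to untreated wells at 24 hours, so it includes any growth forgone as well as cells killed. Light-only and conjugate-only wells would document the attribution, but are unlikely to change the answer.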